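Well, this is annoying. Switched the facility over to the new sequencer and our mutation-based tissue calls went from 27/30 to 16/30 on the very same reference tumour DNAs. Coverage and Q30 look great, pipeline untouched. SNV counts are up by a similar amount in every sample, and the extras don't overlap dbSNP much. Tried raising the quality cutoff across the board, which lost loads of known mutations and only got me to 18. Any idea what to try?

My best bet is one systematic error from the new instrument that your filters weren't built for. A similar number of extra non-dbSNP calls in every sample fits that, and such errors can carry high quality scores, which would explain why the cutoff failed. One artefact can cause most of the loss, probably because it pushes every sample the same way.

Take the calls unique to the new runs and plot their 96-channel spectrum, allele fractions, read position, strand and orientation bias, and recurrence across samples. Rank classes by their excess and check the leaders for single-base repeats.

Recurrent sites or a narrow sequence context point to the instrument. If you moved to two-colour chemistry, look for T>G or other changes to G near G runs, and trim poly-G tails with fastp. Build a panel of normals sequenced on the new machine, ideally 40 or so, and redo base recalibration. Check that the matched normals moved too, since old normals can't cancel new errors.

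If library prep also changed, low-fraction C>A calls with orientation bias suggest oxidation during shearing, which Mutect2's orientation bias model should catch. Calls near read ends and palindromes suggest enzymatic fragmentation, so filter on read position and soft clipping. Running a few old libraries on the new machine separates prep from instrument.

Restore your original cutoff, then classify using only calls shared by both platforms. Getting back to about 27/30 confirms the extras are responsible. Next, remove each leading class alone from the full new calls, only in its suspect context, and rescore. If none stands out, remove them cumulatively. Add what works to your usual filters and confirm on other tumours. If targeted filtering falls short, retrain with new-platform data, keeping these 30 out for validation.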